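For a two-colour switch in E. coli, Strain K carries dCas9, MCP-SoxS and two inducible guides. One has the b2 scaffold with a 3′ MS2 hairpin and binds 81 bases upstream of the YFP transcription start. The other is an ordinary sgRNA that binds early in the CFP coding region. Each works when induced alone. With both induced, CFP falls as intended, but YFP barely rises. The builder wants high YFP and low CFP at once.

**1. Why might a guide aimed at CFP affect YFP?**

Both guides need dCas9, and the ordinary sgRNA probably captures it more effectively. That leaves little for the activator, and it can happen even when the sgRNA has nowhere to bind. Adding dCas9 is predicted to help only partly, and high levels are toxic.

**2. What should the builder change?**

Put the CFP spacer on the same b2 MS2 scaffold, so that the guides compete on similar terms. Position then decides function: the upstream guide activates, while the downstream guide represses even though it recruits SoxS. Provide enough MCP-SoxS for both, and keep guide expression moderate and leak low, because matched guides can still saturate dCas9.

**3. How can the repair be verified?**

Some labs have had success with mixed scaffolds, and the mechanism is inferred, so test both designs. Read both colours with neither guide, each alone and both induced. Repeat with a repressing guide that has no binding site. Inducing it should leave YFP unchanged. If YFP drops, lower that guide's expression and confirm that the targeting version still represses CFP adequately.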